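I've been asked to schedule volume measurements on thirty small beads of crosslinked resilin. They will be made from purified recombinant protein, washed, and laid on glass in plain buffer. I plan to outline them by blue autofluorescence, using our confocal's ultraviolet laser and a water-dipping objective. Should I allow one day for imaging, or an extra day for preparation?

The obvious worry is distorted depth from a refractive mismatch, but a dipping objective in buffer takes care of that.

What makes me pause is identifying a substance by its native glow. That goes wrong when a neighbouring material shines in the same band and gets counted too. In a froghopper's pleural arch, chitinous cuticle fluoresces blue at 405 nm and would tend to swell the resilin count, which is why resilin there is stained with Acridine Orange.

But that error needs a second material, and my beads are purified protein with no cuticle in or around them. A bead's blue outline is therefore a resilin outline. I'll book the single day, image the beads unstained, threshold them against the buffer, and multiply voxel counts by voxel volume.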